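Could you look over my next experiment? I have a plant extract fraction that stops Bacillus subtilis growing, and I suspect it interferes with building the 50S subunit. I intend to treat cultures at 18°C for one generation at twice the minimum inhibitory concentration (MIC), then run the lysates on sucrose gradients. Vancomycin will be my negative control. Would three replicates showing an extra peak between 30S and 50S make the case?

They would not, because damage can be reproducible too. In E. coli at 15°C, about one doubling in vancomycin can yield a particle near 40S, just where real 50S precursors run. Lysis may be responsible. The evidence is thin and may not carry over to Bacillus, so find out what your control does.

Above all, sample earlier. Measure MICs and doubling time at 18°C, add [14C]-uridine with the treatment, and harvest at about 1%, 15% and 100% of a generation. Include vehicle, vancomycin and chloramphenicol each time, recording counts and A260. Follow turbidity and RNA release. If cells lyse or vancomycin gives a peak, rely on earlier harvests.

For an early particle, compare immature/total rRNA by primer extension with matching vehicle fractions. Use mass spectrometry to look for assembly factors, since missing ribosomal proteins could simply mean degradation. Then wash, add 1000-fold excess unlabeled uridine, and see whether its label reaches mature ribosomes, with a vehicle chase alongside.

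Call the effect direct only if bulk translation, cell-free translation and ribosomal protein synthesis survive doses above the MIC.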